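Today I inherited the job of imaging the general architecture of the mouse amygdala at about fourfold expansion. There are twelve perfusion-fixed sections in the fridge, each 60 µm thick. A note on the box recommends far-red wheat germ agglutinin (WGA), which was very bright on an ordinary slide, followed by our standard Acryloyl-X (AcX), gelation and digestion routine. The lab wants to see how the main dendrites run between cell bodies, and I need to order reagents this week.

The question that decides my order is what will hold the stain in the gel. AcX needs amines, and WGA is short of lysines. Much of the far-red conjugate could end up in the wash, regardless of how good the slide looked. Dividing its brightness by 64 would overstate the result by 1/R, with R being the share that stays. Antibodies keep roughly half, but that tells me nothing about this lectin.

I am ordering three things: biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore. The doses below are only suggestions to refine.

On the first day, the sections get a mild permeabilization and go into the biotinylated lectin at 5–20 µg/mL for a night or more.

After extensive washing, they spend another night in the streptavidin at 10–20 µg/mL. This step cannot wait until after gelation, since its acrylamide groups must polymerize while the WGA still marks the right places. I must also check that no solution contains free biotin, or the dye will have nowhere to bind.

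Next I wash, treat with AcX, cast the gel and digest. With the protease rinsed away, I add the fluorophore at around 1 µM overnight, so it never meets the polymerization reaction. Then I wash and expand.

Support for all this is qualitative, and other groups' experiences conflict, so three sections go first. One gets the full procedure, one skips WGA to expose endogenous biotin and stray binding, and one gets the far-red conjugate. On that last section, I will sum background-subtracted signal over one anatomical volume before and after expansion at unchanged settings. The after-to-before ratio estimates R.

The expanded gels will set my exposures. Penetration may be just tens of micrometers, so a dark middle means longer incubations or thinner sections. Uniform faintness means testing less digestion. I will tell the lab to anticipate somewhat reduced labeling density, with main dendrites traceable but the thinnest axons out of reach.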